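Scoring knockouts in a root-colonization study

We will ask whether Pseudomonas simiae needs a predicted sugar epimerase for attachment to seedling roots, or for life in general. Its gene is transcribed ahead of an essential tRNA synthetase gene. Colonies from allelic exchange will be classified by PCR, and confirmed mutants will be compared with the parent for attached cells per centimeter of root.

Failure to recover an in-frame deletion will be scored as inconclusive. A nonessential gene preceding essential ones can resist that edit yet accept a co-oriented cassette. This rests on unquantified experience at one P. aeruginosa locus, and we will treat it as possible here.

We will build both alleles, resolve them without antibiotic, and genotype about 50 segregants each. In-frame mutants, checked for downstream expression, take priority. In their absence, we will first pursue the retained cassette, attributing attachment defects to the epimerase only when its gene alone restores attachment.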